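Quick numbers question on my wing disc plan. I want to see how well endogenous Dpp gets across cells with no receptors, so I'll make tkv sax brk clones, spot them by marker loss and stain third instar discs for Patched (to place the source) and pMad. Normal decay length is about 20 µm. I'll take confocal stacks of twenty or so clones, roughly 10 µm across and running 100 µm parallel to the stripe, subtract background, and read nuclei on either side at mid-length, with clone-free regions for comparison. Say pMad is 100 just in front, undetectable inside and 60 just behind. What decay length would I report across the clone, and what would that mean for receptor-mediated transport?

Let's start with what pMad relies on. It reports Dpp in normal tissue because the cells have receptors. Our clone lacks them, so its blank interior says nothing about ligand, but the nuclei we're comparing on either side still respond. Removing brk also helps keep the mutant cells in the epithelium, preserving the continuous sheet we need.

A decay fit also assumes movement along one axis, so could Dpp be going around the clone? From mid-length, either end is 50 µm away. With a 20 µm decay length, that lateral journey leaves roughly exp(−50/20), or 8%, of the signal at the end. Even allowing for both ends, we fall well short of 60, so a detour is a minor contributor with this shape.

Taking the readings as 10 µm apart, we get 10/ln(100/60), or 19.6 µm, though we should use the actual nuclear spacing for each clone. We'd report an apparent decay length of about 20 µm, essentially the same as in normal tissue. Dpp therefore crosses these cells without Tkv or Sax, which argues against transport that requires those receptors, including obligatory receptor-mediated transcytosis. So narrow a clone says little about how much the receptors contribute to Dpp removal.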